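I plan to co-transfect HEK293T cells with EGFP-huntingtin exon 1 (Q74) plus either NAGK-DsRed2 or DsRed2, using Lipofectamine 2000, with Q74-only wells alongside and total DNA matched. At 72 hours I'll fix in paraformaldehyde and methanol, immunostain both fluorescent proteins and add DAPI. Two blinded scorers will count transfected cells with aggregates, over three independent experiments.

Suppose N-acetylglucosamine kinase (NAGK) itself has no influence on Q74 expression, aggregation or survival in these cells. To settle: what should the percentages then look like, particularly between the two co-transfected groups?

The comparison depends on whether your two red constructs differ in some relevant way besides NAGK, so I would start with the tag. DsRed2 is a tetramer, and fusing it to dimeric NAGK could create larger assemblies that tie up chaperones or seed Q74. However, both groups carry DsRed2, so only a fusion-specific effect would matter. Polyglutamine aggregation is driven mainly by its own concentration and is seeded poorly by unrelated proteins. Even at a rough 1 to 10 µM, a mostly folded fusion is a modest load beside tens of micromolar of chaperones. Substantial misfolding would be needed to shift the count much, and diffuse red staining would argue against that.

Competition for expression is more plausible. Each transfected nucleus receives roughly hundreds to thousands of plasmids, and a second strong promoter can reduce Q74 output, perhaps by tens of percent up to twofold. That could separate both co-transfected groups from Q74 alone, especially if your filler DNA expresses nothing. Between the red groups it largely cancels. NAGK adds about 1 kb to a roughly 4.7 kb vector, so equal masses differ by only about 20% in copy number, assuming the same backbone.

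I also considered whether 72 hours saturates the readout. Inclusions appear in bright cells within a day or two, but expression spans roughly a hundredfold and division dilutes the protein, so many cells should remain diffuse. Some inclusion-bearing cells will detach, but similarly in both groups.

I would therefore expect NAGK-DsRed2 and DsRed2 to give about the same percentage, very roughly 20 to 50% of transfected cells, with differences of a few points and no consistent direction. Q74 alone should be similar or somewhat higher, depending on how you matched the DNA. Use DsRed2 as the reference, applying the same definition of a transfected cell to both groups.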